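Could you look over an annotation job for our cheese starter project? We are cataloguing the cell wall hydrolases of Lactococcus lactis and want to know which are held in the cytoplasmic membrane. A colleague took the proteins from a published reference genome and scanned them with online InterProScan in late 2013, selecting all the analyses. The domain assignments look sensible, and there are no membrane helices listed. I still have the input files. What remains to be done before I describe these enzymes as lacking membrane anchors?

You need a fresh helix prediction first. At that time, the online service could silently skip transmembrane results when a query was identical to a UniProt entry, as reference genome proteins often are. This was attributed to licensing, and probably arose because recognized sequences received stored matches that excluded licensed programs. Selecting all analyses therefore doesn't establish that they ran.

1. **Withdraw the negatives for now.** Mark anchoring as undetermined and distrust missing signal peptides too. Retain the hydrolase domains.
2. **Use the predictors themselves.** Put the untouched input files through TMHMM and SignalP, choosing the Gram-positive option if offered. This is the step most likely to change your catalogue.
3. **Force recalculation if InterProScan is your only option.** Switch off precalculated lookup, and verify that any local installation contains both programs. Otherwise, swap one residue for a similar one in a scratch copy, away from either terminus, hydrophobic regions and active-site motifs. This defeats the exact match while preserving coordinates, which changing the name cannot do. Note the swap and use the original everywhere else.
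4. **Include a control.** Submit a known UniProt membrane protein, such as E. coli lactose permease, with and without a substitution. Helices confined to the altered copy reveal the omission. The evidence for this behavior is limited, so let the control decide whether your version needs the workaround.
5. **Verify both ends.** Compare with related lactococcal proteins, especially around the start, because a wrongly assigned start codon can remove an anchor.
6. **Read each helix in context.** An N-terminal hit may be a cleaved signal peptide, so compare it with SignalP. A C-terminal hit beyond the catalytic domain supports anchoring, unless it belongs to a cell wall sorting signal.

Report "no predicted transmembrane anchor" only for complete, successfully retested proteins. They could still be lipoproteins or bind the wall.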